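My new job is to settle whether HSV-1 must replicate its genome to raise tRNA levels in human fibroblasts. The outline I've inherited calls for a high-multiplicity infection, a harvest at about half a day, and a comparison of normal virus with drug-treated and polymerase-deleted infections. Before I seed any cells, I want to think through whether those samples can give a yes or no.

First I need to get an ICP4-deficient virus into the design, because it fails to replicate for a different reason. It gives roughly the full tRNA response, whereas polymerase drugs and polymerase deletion give none. The inherited outline would hand me a consistent, false yes.

All its blocks also reduce viral RNA, to about five percent of normal for the deletion. I'm inclined to blame that shortage for the missing induction. So each condition, including mock and drug, gets three measurements: tRNA with the more responsive precursors scored separately, genomes by qPCR, and total viral RNA. I'll spike 500 ng of RNA with ERCC standards ahead of ribosomal depletion and sequencing, and express viral reads per million spike-in reads.

What if my ICP4 infection is negative too? I couldn't claim dependence, as that virus makes severalfold less RNA than wild type and little early or late protein. I'd titrate the input to see whether matching viral RNA brings induction back. If it's positive with no genome increase, I'll answer that replication isn't strictly required.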